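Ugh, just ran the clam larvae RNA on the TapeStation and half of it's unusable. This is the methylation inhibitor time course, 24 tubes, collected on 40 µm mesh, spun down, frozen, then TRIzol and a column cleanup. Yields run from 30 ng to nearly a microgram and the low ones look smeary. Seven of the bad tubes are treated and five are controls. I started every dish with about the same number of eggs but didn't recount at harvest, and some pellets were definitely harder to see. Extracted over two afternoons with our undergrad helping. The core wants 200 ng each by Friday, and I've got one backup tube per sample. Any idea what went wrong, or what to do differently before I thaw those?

My best bet is too few larvae in some tubes, with leftover seawater or thawing before lysis causing the smearing. Seven treated versus five controls doesn't suggest the drug.

1. Sort yields by pellet size, larval age, afternoon and operator. Tracking pellet size suggests harvest losses, which the backups may share. Tracking day or person suggests extraction.
2. Check low samples by Qubit and High Sensitivity tape, since dilute RNA can look deceptively bad. Clam 28S can split on heating, so a sharp peak near 18S is fine.
3. Test the steps below on spare larvae or backups of two good samples, then do the twelve failures in small, mixed batches.
4. Keep tubes on dry ice, add 1 mL TRIzol directly to each frozen pellet, and immediately homogenize with beads or a pestle to break the shells.
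5. Skip precipitation, where tiny pellets get lost. Mix the aqueous phase with an equal volume of 70% ethanol, load a micro column, treat with DNase and elute in 15 µL.

Ask the core today about low-input preparation, as many kits accept 10 to 25 ng. If the RNA really is degraded, use 3′ sequencing or rRNA depletion suited to clams. Whichever you choose, use it for all 24.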